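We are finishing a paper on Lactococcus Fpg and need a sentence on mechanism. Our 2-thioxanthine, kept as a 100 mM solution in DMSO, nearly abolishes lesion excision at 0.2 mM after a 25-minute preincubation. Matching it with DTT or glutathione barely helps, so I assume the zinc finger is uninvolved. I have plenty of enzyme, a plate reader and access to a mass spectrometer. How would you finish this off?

Test your solution for the compound's disulfide by LC-MS, then time zinc release with and without excess TCEP. That disulfide arises in DMSO and inhibits Fpg at low micromolar levels, so slight conversion could explain everything. Include newly prepared, reduced thione that has never met DMSO, which should be inactive even at 400 µM.

Set up 200 µl wells with 5 µM Fpg and 100 µM PAR, which changes colour on binding zinc. Use 25 mM HEPES/KOH pH 7.5, 70 mM KCl and 5% glycerol, with no EDTA. Add 0.2 mM compound alone, with 0.2 mM thiol, or with 1 mM TCEP. Collect an hour of readings at 500 nm, including solvent and no-protein controls. Calibrate with zinc sulfate and fit A(1 − exp(−kt)), where A is total release and k its rate constant.

Expect TCEP to preserve excision. Thiols may cut k only by a third to a half, which your endpoint could miss. That estimate applies to much higher doses, so check that zinc and activity fall together at yours. Finally, seek disulfides in the protein by non-reducing mass spectrometry.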